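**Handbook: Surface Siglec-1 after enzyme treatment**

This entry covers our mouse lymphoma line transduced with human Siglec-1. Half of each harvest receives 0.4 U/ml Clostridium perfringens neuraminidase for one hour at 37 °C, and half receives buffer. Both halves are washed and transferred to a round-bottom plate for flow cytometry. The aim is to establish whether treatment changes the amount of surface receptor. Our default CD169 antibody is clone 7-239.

Comparing 7-239 signals alone makes unmasking look like upregulation, because neighboring sialic acids hinder this antibody despite its high affinity.

1. Confirm that MAL-II staining falls, to show that digestion worked.
2. Stain both halves with 7-239 and 7D2 in separate wells, since probes can compete.
3. Calculate each clone's treated-to-buffer ratio from background-subtracted medians, so that their shifts are comparable.
4. Judge approximate abundance from 7D2, which also blocks ligand binding but is only slightly affected by masking.
5. Expect 7-239 to rise. With 7D2 nearly steady, record better access to a similar amount of receptor.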